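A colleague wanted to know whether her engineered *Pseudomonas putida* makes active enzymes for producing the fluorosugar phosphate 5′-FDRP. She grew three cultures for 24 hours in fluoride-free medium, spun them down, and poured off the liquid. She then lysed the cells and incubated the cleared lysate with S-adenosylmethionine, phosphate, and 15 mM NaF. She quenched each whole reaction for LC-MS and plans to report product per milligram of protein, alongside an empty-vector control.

Quantify 5′-FDRP in the quenched reactions as planned. Discarding medium is a problem when living cells spend a day or two in fluoride, because their membranes can be damaged despite normal growth, and most of the product can end up outside. Here, fluoride was first added after lysis. The growing cells had none from which to make 5′-FDRP, so no product left with the medium, and each reaction tube holds whatever formed. Multiply concentration by sample volume, subtract the empty-vector background, and divide by protein mass. Her procedure is sound.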